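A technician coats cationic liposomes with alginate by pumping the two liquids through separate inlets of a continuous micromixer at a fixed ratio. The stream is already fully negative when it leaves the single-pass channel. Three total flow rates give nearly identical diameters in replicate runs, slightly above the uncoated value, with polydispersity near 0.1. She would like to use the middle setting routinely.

**What would a hasty diagnosis get wrong?** It would treat the matching diameters as evidence that every run had aggregated equally.

**When is that suspicion justified?** It applies when liposomes trickle into a vessel of oppositely charged polymer, where earlier, charge-reversed particles can bind newcomers. Near-instant addition should then be tested. Here, the channel carries coated particles away, so fresh ones never meet them.

**What should she do?** She should accept that flow makes little difference within her range, adopt the middle setting and continue routine size checks.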